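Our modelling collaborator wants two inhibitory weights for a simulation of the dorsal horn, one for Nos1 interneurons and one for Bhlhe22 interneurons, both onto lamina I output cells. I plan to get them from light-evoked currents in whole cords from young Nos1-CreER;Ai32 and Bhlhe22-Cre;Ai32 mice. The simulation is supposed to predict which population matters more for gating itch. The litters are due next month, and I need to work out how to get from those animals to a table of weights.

The model will read a small current as a weak connection, but I would also get a small current if few presynaptic cells fired. Both lines are vulnerable. Under modest light, Nos1-CreER;Ai32 cells stay below threshold a week after tamoxifen, with much larger photocurrents at three weeks. Bhlhe22-Cre cells can be unreliable in unsliced cord even though their expression is constitutive. I could end up ranking how well my light drives each line.

First, I'll give the Nos1 pups tamoxifen at P14 and record at five weeks, using Bhlhe22 mice of the same age.

Second, I'll patch labelled cells from each line in the whole cord, under exactly the light intended for mapping. Each gets ten 5 ms pulses at 0.1 Hz, then at 2 Hz and 10 Hz, and I'll note the fraction that produce a spike. Afterwards I'll measure photocurrent with a 500 ms step at −70 mV. The induced line may still have smaller currents.

Third, I'll act on those recordings. Tiny currents with no spikes mean retesting later or trying more light. Large currents with poor spiking mean that I shouldn't count on waiting to help. If only the trains fail, I'll do without trains.

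Fourth, I'll record the output cells during ten 5 ms pulses at 0.1 Hz and look for short latencies that barely vary. The model treats these connections as direct, so I'll confirm them in tetrodotoxin plus 4-aminopyridine. Amplitudes must come from before the drugs, which alter release.

If one line never fires dependably, any clear opsin-dependent response still establishes input, but neither its size nor the number of silent targets gives me a trustworthy weight. I'll send spike success alongside every estimate, and ask my collaborator to leave the weight as a free parameter for any population I cannot drive.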